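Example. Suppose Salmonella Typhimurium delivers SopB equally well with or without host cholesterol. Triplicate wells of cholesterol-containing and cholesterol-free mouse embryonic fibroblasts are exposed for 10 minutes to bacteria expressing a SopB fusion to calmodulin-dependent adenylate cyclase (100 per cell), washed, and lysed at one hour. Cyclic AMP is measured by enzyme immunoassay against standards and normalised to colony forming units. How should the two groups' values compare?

The useful comparison is between the reporter's output and the cells' own cyclic AMP. A resting fibroblast holds roughly a million molecules, and infection or altered sterols might shift that a fewfold. The cyclase is almost inactive in bacteria, but with host calmodulin it makes roughly hundreds of molecules per second or more. A few hundred delivered copies could therefore match the resting pool within a minute. Even with phosphodiesterases working, the signal at one hour should far exceed any host contribution, as bacteria lacking the fusion would confirm.

Could the signal saturate? Roughly a hundred thousand molecules per second is a small drain on a continually regenerated pool of billions of ATP molecules. The immunoassay has a narrower range, but diluting lysates onto your standard curve handles that.

Your denominator could matter if cholesterol changed bacterial recovery, since halving the colony count would double the ratio. However, Salmonella drives its entry with the same secretion system that delivers SopB, and an hour allows little intracellular replication, so a large difference is unlikely.

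You should expect about the same cyclic AMP per colony forming unit in both groups, with both well above background.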